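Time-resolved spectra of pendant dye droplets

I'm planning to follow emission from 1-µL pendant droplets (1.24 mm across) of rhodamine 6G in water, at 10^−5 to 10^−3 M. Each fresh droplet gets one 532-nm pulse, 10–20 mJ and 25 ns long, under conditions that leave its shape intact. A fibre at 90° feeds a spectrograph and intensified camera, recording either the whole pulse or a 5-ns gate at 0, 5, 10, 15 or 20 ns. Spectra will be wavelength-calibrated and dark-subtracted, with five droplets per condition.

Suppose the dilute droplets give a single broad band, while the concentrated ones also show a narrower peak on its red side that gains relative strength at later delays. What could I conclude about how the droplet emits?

I first wonder whether the measurement could create the peak. Gating should scale a spectrum almost uniformly, and detector saturation flattens peaks, so neither readily explains it. Strong pumping could drive stimulated Raman scattering in water, but that would sit near 650 nm and should not require concentrated dye.

What about amplified spontaneous emission without a cavity? At 1 mM, I have about 6 × 10^14 molecules and over 10^16 pump photons, so substantial single-pass gain is possible. However, a smooth, intact droplet traps grazing light by total internal reflection, and those circulating modes should reach threshold well before single-pass amplification does. Some contribution is possible, but feedback is probably present. The red position fits, because long paths favour wavelengths where reabsorption is weakest.

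I would conclude that dilute droplets emit ordinary fluorescence, while concentrated ones add stimulated emission, most likely whispering-gallery lasing whose modes, roughly 0.07 nm apart, merge into one peak. Its later prominence fits gain and circulating light building up during the pulse. Since the gates overlap the pump, it gives neither a lifetime nor a cavity quality factor. To turn that likely assignment into a demonstration, I would look for a pump-energy threshold and emission concentrated at the rim.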